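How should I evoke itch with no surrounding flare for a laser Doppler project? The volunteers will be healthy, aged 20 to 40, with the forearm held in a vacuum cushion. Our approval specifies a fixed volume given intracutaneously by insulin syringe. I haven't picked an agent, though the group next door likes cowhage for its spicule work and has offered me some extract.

Movement artefact is what most people would warn you about, and your cushion deals with that.

The catch is in borrowing a reagent from people who administer it differently. Delivery helps decide which cells are exposed, so an unwanted response that they never see may be prominent for you.

Their spicules give only about a square centimetre of vasodilation. Your syringe would give more than ten times that, probably because the extract reaches deeper, mechano-insensitive C-fibres and sets off the axon reflex. You would be imaging exactly what you meant to exclude.

Decline the extract, since cowhage suits this purpose only on spicules. Inject 50 µL of either β-alanine (8.9 mg/mL) or BAM8-22 (0.04 mg/mL) in synthetic interstitial fluid, pH 7.4. Don't reject BAM8-22 for its ability to release histamine, because this dose causes at most a little local redness. The supporting evidence is limited and individuals vary, so pilot with a vehicle site and review any trial in which redness spreads.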